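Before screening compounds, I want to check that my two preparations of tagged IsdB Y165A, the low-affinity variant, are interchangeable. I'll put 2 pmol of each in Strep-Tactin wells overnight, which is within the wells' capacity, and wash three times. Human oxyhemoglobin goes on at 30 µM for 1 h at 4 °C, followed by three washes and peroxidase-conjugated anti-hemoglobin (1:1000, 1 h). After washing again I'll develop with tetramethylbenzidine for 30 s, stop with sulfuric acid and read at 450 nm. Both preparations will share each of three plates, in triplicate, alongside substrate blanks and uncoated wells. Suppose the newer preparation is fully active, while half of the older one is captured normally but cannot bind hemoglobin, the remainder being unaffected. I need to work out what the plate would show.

Both preparations fit within the wells' capacity and are captured equally, so I have 2 pmol of working receptor in one set of wells and 1 pmol in the other. Hemoglobin at 30 µM is in vast excess, so each working receptor has the same chance of being occupied. If I nevertheless ended up calling the preparations equivalent, with clean blanks, where would it have gone wrong?

One candidate is the cold, one-hour incubation, since blanks cannot show whether binding has plateaued. At 30 µM, though, even a slow association rate of roughly 1,000 per molar per second gives equilibration within minutes. Incomplete binding would also affect both preparations by the same fraction, leaving their ratio intact.

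The washes and antibody hour are another candidate, because a weak complex can dissociate. That could cost considerable signal, but the surviving receptors are identical in both preparations and should lose about the same proportion. Rebinding or bridging could favour the denser surface somewhat, which would widen the gap. Near-total loss would be obvious as coated wells reading like uncoated ones.

The step my controls see least well is detection, where saturation could flatten the difference. To hide it, even the half-active wells would have to reach the ceiling. With a weak binder, repeated washing and only 30 seconds of development, I think modest compression is possible but complete concealment unlikely. Including 1 pmol of the newer preparation would check this directly.

I expect the older preparation to give roughly half the newer one's A450 on each plate, after subtracting the uncoated wells. For illustration, if background were 0.1 and the newer read 1.1, the older would read about 0.6. The plate should correctly show that they are not interchangeable at equal loading, and I would screen with the newer one.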